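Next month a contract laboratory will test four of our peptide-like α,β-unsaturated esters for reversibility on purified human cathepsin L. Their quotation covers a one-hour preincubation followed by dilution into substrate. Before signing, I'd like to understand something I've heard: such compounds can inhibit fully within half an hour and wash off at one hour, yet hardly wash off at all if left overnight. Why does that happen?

The behaviour is real. With some of these esters, dilution at 1 hour restores anywhere from a little to most of the activity, whereas at 12 hours it restores a few percent or less. The leading explanation is that quick, dissociable binding is followed by hours of conversion to an irreversible adduct, with a gradual shift to tighter reversible binding as the runner-up. Dilution cannot choose between them, as a reversible aldehyde loses its recovery over the same period.

Nor can you assume that your four will behave alike. Some close relatives prevent all recovery at both times, and the short assay serves for those. I would amend the order as follows.

Most importantly, request both 1-hour and 12-hour preincubations, each with vehicle and with reference inhibitors of the reversible and irreversible kinds. Suitable conditions are 100 nM enzyme and 500 nM ester, followed by 100-fold dilution into substrate near five times Km, such as 20 μM Cbz-Leu-Arg-AMC at pH 5.5 and 25 °C.

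Ask for recovery as the final steady rate over the rate of a vehicle sample that has waited just as long. Cathepsin L sheds a good third of its activity between those times unaided. Request the raw traces too, so that you can see whether they bend upward as activity resumes.

Reserve prolonged dialysis and mass spectrometry of the 12-hour sample for any ester whose recovery goes down or newly appears. They could try native mass spectrometry once free compound is removed, bearing in mind that it probes the adduct in the gas phase. Specify high collision energy, because a reversible aldehyde's adduct can withstand low energy.

In their report, accept "reversible over 12 hours" for ample recovery that holds steady. Where recovery changes, accept "irreversible" only if dialysis restores no activity and the adduct remains. Have the second preincubation added to the quotation before you sign.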